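A purified reagent brings along whatever its purification failed to remove, and we tend to assign the combined effect to the name on the tube.

I've been reading about this in sugar-chain analysis. A chain that resists trimming until kidney fucosidase is added seems to contain fucose. Yet it may have none: a trace of another enzyme probably removes a different protective sugar. Only chains bearing that cap would be misread.

What I take from this is that a uniform impurity can have selective effects.

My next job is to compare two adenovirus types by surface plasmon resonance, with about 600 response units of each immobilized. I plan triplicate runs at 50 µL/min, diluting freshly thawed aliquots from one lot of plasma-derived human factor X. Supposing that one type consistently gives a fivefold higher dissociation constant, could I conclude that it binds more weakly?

All my repeats would sample the same lot, so any selective side activity would repeat too. Factor X corresponds to the fucosidase, residual factor Xa to the stray enzyme, and a susceptible adenovirus to the capped chain. That last match is tentative, since capsid cleavage is only a plausible explanation. I don't know whether Xa would widen or narrow the gap, but I could be reporting interference as affinity.

So I couldn't conclude it yet. Plasma factor X can hold enough active Xa to disturb one type's curves and leave another's sound. I'll treat the stock for both with the covalent inhibitor GGACK, 125 µM for 30 minutes on ice, and dialyze it. A chromogenic substrate should then show no Xa activity. I'll make the comparison on fresh surfaces, since any cleavage would be permanent.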